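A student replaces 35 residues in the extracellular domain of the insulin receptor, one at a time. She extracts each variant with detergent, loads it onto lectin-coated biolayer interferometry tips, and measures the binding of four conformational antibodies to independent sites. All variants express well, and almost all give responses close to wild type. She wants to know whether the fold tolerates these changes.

**Do her responses establish tolerance?**

No. They describe extracted, captured molecules. Many more variants might look misfolded while still associated with membranes.

**What should she do next?**

She should test the variants, including every apparent success, by flow cytometry of fixed, permeabilized cells. In both assays, she should flag those whose background-subtracted binding is below half of wild type for all four antibodies.

**How should she interpret the comparison?**

Binding retained in both supports tolerance. Reproducible disagreement calls for an independent readout, such as surface delivery, because neither assay is definitive.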